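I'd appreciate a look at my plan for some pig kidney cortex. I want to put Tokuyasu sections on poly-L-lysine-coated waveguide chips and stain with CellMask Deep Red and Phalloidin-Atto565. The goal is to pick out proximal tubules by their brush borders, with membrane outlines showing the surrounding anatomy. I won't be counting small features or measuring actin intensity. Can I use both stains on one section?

Yes, because brush borders are large enough to identify in a co-stained image. Be aware that this combination can scatter dense bright spots over the chip in the actin channel. Their cause hasn't been worked out, and they could be mistaken for puncta, but your question doesn't depend on puncta.

Start by removing the cryoprotectant with three 10-minute washes in PBS at 37 °C. Alongside your double-stained section, keep one well for phalloidin only and another for CellMask only. View all three with the same settings, including some empty chip, so that you can recognize surface signal.

Expect a separate background from the membrane dye too. Bleaching that dye before recording generally leaves a stable tissue signal, so do it if contrast improves, without expecting it to erase spots. Don't buy Atto647N phalloidin to get rid of them, since it gives them as well.

If you later want fine actin measurements, prepare sections without CellMask, as phalloidin alone doesn't give these spots. For identifying tubules, go ahead and co-stain.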